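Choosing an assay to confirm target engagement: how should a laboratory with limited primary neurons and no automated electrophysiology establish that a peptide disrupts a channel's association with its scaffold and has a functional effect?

I'd use a proximity ligation assay (PLA) for association and manual voltage clamp for function, after working out the conditions in a cell line. Both neuronal assays give single-cell measurements, so a few coverslips go a long way.

1. Establish disruption in HEK293 cells by co-immunoprecipitating tagged channel and scaffold. Try 0.1 to 30 µM peptide against a scrambled or binding-deficient control. Adding peptide to lysate tests competition, while treating intact cells also tests delivery. Keep it in the washes for lysate experiments so the complex cannot re-form.

2. Run PLA on neurons plated in small droplets, comparing vehicle, control peptide and active peptide. Validate the antibodies by knockdown or in untransfected cells, and include single-antibody controls. Count puncta per cell area, blinded, in 20 to 30 cells per condition from at least three preps. Stain for each protein too, because lower abundance also reduces puncta.

3. Patch sister coverslips at the same dose and exposure, measuring current density, activation and inactivation. Start with 15 to 20 cells per group across those preps, enough only for a large effect, and treat prep as a block in the analysis. Interleave groups daily. If the peptide acts within minutes, put it in the pipette and follow each cell against its early baseline, with control peptide to measure rundown. Effects on trafficking may need hours of pretreatment with a permeant version. They can also depend on the cell's state: displacing Nav1.8 from ankyrin-3 may leave resting current unchanged yet lower it after cAMP stimulation. Other pairs may differ, so pilot resting and stimulated cells before committing your neurons.

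4. Tie the results together by showing that the effect disappears after scaffold knockdown or mutation of the channel's binding site. This argues against direct channel block and can be done in the cell line if it reproduces the effect.

If the antibodies are poor, NanoBRET in transfected cells is the better association assay. Fluorescence polarization with purified scaffold domain is best for demonstrating direct binding, which PLA cannot do. Before spending neurons, check peptide entry and toxicity, since failed delivery looks just like an inactive peptide.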